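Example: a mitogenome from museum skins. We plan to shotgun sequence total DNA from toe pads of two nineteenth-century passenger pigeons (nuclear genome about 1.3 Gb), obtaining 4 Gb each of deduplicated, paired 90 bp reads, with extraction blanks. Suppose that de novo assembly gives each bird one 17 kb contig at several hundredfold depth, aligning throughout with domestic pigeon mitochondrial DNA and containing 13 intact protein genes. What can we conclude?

Total DNA contains both nuclear and mitochondrial sequences, and nuclear genomes can carry inserted copies of mitochondrial DNA, called numts. These would also align with domestic pigeon mitochondrial DNA, so it is worth asking whether they could have produced the contigs.

Depth is the most useful evidence. Dividing 4 Gb of reads by a 1.3 Gb genome gives roughly threefold nuclear coverage, and less if some of the DNA is microbial or the read pairs overlap. A single-copy numt would therefore be covered about three times at most. The contigs are covered several hundred times, roughly a hundredfold more, and because the reads were deduplicated, this is not an effect of PCR copying. Such an excess is expected of mitochondrial DNA, which is present in many copies per cell. Reads from an ordinary numt would make up around one percent of those at a position and would be outvoted in the consensus.

The structure agrees. Bird mitochondrial genomes are about 17 kb long and encode 13 proteins, whereas numts are usually fragments and tend to accumulate frameshifts and stop codons. To explain these results, a nuclear insertion would have to be full length, intact, and present in around a hundred copies or more in both birds, while also outnumbering the real mitochondrial DNA. That is not a realistic alternative.

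The same depth helps with the age of the skins. Cytosine deamination affects scattered positions in individual molecules, mostly near their ends, so hundreds of independent reads give a reliable consensus. The blanks provide the routine check on laboratory contamination.

We can conclude that we have recovered an essentially complete mitochondrial genome from each passenger pigeon, suitable for annotation, comparison between the two birds and phylogenetic analysis alongside other pigeons.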